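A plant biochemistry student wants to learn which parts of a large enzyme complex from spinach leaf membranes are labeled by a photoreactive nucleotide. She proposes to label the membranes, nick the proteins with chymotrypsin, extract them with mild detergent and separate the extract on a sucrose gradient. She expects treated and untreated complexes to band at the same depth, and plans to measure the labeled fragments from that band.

Question 1. Would banding at the same depth show that her sample contains all the labeled fragments?

Answer. It would not, because a large complex can lose a piece without noticeably moving. This is known for the rabbit muscle calcium channel RyR1 after trypsin and CHAPS treatment. It sediments like the intact protein while most of one heavily labeled fragment stays higher up, so its peak underreports that region. Her complex may or may not shed anything, but she has reason to check before relying on the peak.

Question 2. How can she tell whether anything is missing, and what it is?

Answer. The essential step is to compare the gradient with what went onto it. She should label with and without excess unlabeled nucleotide, reserve some of each solubilized digest, and fractionate the remainder, keeping every fraction and the pellet. On one gel she runs the same proportion of input, peak, pooled other fractions and pellet for both conditions. A competable band depleted from the peak is then tracked through the separate fractions and identified, for instance by N-terminal sequencing. Competition and position cannot identify it, because leaf membranes contain other nucleotide-binding proteins.

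Question 3. Which measurements should go into her map?

Answer. She should measure each of the enzyme's fragments wherever it sediments. Specific labeling per unit protein is the label-to-stain ratio without competitor minus the ratio with competitor. For shares of total label, a sensible first attempt is to calculate Σ[(uncompeted signal − competed signal)/proportion loaded] over all fractions for each fragment, using linear detection. She checks the combined total against undigested enzyme and divides each fragment's sum by that combined total. The peak is sufficient when it retains essentially all of each fragment's competable input signal. Until she has seen that, she should base her map on the whole gradient.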